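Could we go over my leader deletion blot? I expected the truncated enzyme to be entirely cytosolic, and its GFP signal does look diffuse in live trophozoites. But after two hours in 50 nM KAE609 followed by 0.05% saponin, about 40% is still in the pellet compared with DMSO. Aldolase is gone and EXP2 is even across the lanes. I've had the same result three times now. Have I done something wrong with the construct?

Probably not. Diffuse GFP suggests the deletion removed targeting, and I'd suspect the dose first. At 50 nM, a cytosolic enzyme can partly remain even when aldolase is gone. Compare DMSO, 100 nM and 1 µM KAE609 for two hours, keeping everything else the same. Complete loss at 1 µM with EXP2 retained supports a cytosolic location, though the dose needed may vary by protein.

If some still remains, I'd consider three reasons:

- The fusion may escape slowly because it oligomerises or binds something, which can still look diffuse.
- Some may be misfolded and insoluble, especially if the deletion cuts close to the folded domain. Misfolded GFP is often dark but still shows on a blot.
- Some may be in the nucleus or original organelle, hidden by the cytosolic glow.

Check band sizes on your existing blots too. Quantify only the intact fusion, since free GFP could account for the diffuse signal, and GFP fragments can persist in the food vacuole.

If signal persists at 1 µM, look at the treated pellet under the microscope with Hoechst for nuclear or punctate GFP. Then re-extract portions for 30 minutes on ice with saponin, saponin plus 0.5 M NaCl, or 1% Triton X-100. Release by saponin indicates slow escape, by salt indicates binding, and only by Triton indicates a membrane or compartment. Include a GFP-only line, if available, as your baseline.

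I'd only redesign if the fusion resists all three, suggesting aggregation. In that case, move the deletion boundary to the predicted start of the mature protein.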